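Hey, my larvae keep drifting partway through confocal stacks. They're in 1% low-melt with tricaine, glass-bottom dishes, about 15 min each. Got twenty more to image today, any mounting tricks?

Go up to 1.5% low-melt and let it set fully before adding medium. The usual culprit is soft agarose or the whole drop sliding on the glass.

1. Start with clean, dry glass. Transfer each larva into a tube of agarose at about 35 to 37 °C with minimal water, then straight onto the dish, since carryover weakens the gel.
2. Position the head close to the glass on an inverted scope, and spread the agarose out to the plastic rim of the well so it grips.
3. Give it 5 to 10 minutes to set, then gently cover it with medium so it doesn't dry and shrink.
4. Keep tricaine at about 0.016 to 0.02% in both agarose and medium, and check that the touch response is gone before mounting.
5. Leave dishes by the scope for 10 minutes to equilibrate, and clamp them firmly. Mounting the next few while one images saves the wait.

If the next one drifts, watch a speck in the agarose and one on the glass. If only the fish moves, use fresh tricaine and 2% agarose. If the gel moves, remount on a dry dish or weigh it down with a slice anchor. If the glass moves too, check the holder and drafts. To get through today, you can also halve the averaging for shorter stacks.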